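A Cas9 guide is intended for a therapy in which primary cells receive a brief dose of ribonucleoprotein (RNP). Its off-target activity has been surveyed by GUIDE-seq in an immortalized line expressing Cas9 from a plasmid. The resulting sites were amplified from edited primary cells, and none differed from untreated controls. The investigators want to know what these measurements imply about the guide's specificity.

Consider how an off-target edit comes to be reported. The site must be nominated, and its editing must then exceed the detection limit. Call the cell-line hits G and the sites measurably edited in primary cells E. Sequencing G reveals only their overlap. An empty overlap implies an empty E only if G contains all of E.

Prolonged plasmid expression seems to guarantee that, because it generally raises off-target editing. However, a higher total does not bound each site. Tag capture can miss infrequent breaks, and site rankings can change between systems.

A second source of candidates must therefore be independent of tag capture. Search the genome for sites with up to three mismatches in the 19 PAM-proximal bases, giving P. **Deep-sequence the union of G and P in the therapeutic cells**, using the intended nuclease, dose and delivery alongside matched controls. Confirm weak signals in independent donors, and retest edited sites with high-fidelity Cas9.

Report nomination methods, site counts and detection limits. Evidence on how often misses occur is thin, and even the union is not exhaustive.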